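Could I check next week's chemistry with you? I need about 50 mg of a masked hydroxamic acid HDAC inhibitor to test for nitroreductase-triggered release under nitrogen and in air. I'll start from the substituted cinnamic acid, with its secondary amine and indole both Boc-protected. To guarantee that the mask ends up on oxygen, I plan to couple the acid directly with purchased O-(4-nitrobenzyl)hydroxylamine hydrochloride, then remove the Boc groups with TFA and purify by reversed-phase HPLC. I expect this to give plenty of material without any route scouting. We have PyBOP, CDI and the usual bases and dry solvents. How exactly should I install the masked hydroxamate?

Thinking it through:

With the benzyl group already on oxygen and both substrate nitrogens protected, the connectivity looks secure. The question is whether acylation outruns the side reactions. A cinnamoyl imidazolide from CDI could be sluggish with this weakly basic alkoxyamine, whereas PyBOP gives a more reactive ester. I'd expect that to couple much faster than conjugate addition, and a slight excess of amine should limit double acylation.

Will the mask survive TFA? The nitro group strongly disfavours a benzyl cation, so Boc loss should win comfortably. The freed indole could pick up tert-butyl groups, but dilution and a scavenger should keep that small. Nothing here should reduce the nitro group or cleave the N-O bond.

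For scale, I'll assume a panobinostat-like acid of about 535 g/mol and a product near 485. Then 0.4 mmol gives about 75 mg of free-base equivalent at only 40% overall yield, which is enough.

I'd dissolve 0.4 mmol of acid, about 215 mg, in 3 mL of dry DMF, add DIPEA (0.24 mL, 3.5 equivalents) and PyBOP (230 mg, 1.1 equivalents), and stir for ten minutes. Then I'd add the hydroxylamine hydrochloride (98 mg, 1.2 equivalents) and stir at room temperature until LCMS shows completion, probably between a few hours and overnight. After diluting with ethyl acetate, I'd wash with dilute citric acid, bicarbonate and brine, and run a short silica column.

For deprotection, I'd use about 20% TFA in dichloromethane with a little triisopropylsilane, following the slower indole deprotection by LCMS, then concentrate cold and purify by HPLC, expecting the TFA salt.

I'm fairly confident this needs no route scouting, and I'd go ahead with the direct PyBOP coupling.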